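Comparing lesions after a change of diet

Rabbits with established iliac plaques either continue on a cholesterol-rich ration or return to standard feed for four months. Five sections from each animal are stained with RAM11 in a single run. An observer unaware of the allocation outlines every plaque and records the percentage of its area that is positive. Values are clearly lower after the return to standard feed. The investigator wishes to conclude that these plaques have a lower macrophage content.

Begin by confirming that the antibody labels macrophages broadly. RAM11 is the standard choice for this purpose in rabbits, so the measurement suits the question and can be analysed as it stands.

The check matters because some diet experiments rely on Mac-2 (galectin-3) alone. That marker identifies a subpopulation, which becomes proportionally smaller with lesion progression and larger after cholesterol withdrawal or statin therapy. A fall in macrophages can then be offset by a rise in the share that stains. Such experiments need a broader stain for the total and a separate figure for the Mac-2-positive fraction. In the present case, detection never depended on galectin-3, and no further staining or adjustment is called for.

Calculate a mean from the five sections of each rabbit, and treat the animal as the experimental unit. Apply an appropriate two-group test, and give the size of the difference with its confidence interval. The investigator may conclude that macrophages occupy less of the plaque after the change of diet, naming RAM11-positive area as the measure.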